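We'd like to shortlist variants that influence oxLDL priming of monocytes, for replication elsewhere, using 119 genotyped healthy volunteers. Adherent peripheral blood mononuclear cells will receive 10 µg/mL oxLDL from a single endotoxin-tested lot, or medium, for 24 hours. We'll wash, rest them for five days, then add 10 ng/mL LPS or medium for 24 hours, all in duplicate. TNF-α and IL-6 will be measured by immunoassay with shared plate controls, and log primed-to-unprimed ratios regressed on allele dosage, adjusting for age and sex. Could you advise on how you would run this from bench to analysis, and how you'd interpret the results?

If the shortlist failed to replicate despite clean controls, one unseen cause could be cell composition. However, adherence and washing enrich monocytes, further medium changes remove more lymphocytes, and those remaining make little TNF-α or IL-6 in response to LPS. Each donor's starting monocyte yield also largely cancels in the ratio. Residual lymphocytes would have to suppress priming strongly to hide it, and modest added variation is much more likely.

Chance is the likelier cause. With 119 donors, good power at genome-wide significance requires a variant explaining roughly a quarter of the variance, while a threshold of 10⁻⁵ admits roughly ten independent null signals per cytokine. That limits the claims, but suits a screen followed by replication.

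The plan can proceed with adherent cells. Standardise time from blood draw, seeding, adherence, washing and serum lot, refeed during the rest, and record monocyte fraction. Assay each donor's conditions on one plate within the linear range, check that release without LPS is low, average the duplicates, and confirm overall priming before mapping. Regress each log ratio on dosage for well-genotyped variants with minor allele frequency above about 10%, adding ancestry components and batch to age and sex. Group linked variants into loci and rank them at a preset suggestive threshold, favouring agreement between cytokines and checking that neither outliers nor the unprimed denominator drives a hit. The results are candidate modifiers of oxLDL priming with probably inflated effect sizes, so replication should be powered for smaller effects, and absence from the list does not exclude a gene.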